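Why would an inactive reaction show product? I've been reading about LC3B, a protein whose attachment to lipid is measured as a faster gel band. A soluble intermediate can run at the same spot, inflating the estimate until the membranes are spun out. One position can evidently hide two species.

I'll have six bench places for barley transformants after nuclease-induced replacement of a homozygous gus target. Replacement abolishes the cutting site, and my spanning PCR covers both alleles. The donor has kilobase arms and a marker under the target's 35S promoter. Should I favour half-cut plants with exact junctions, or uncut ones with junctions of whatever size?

Here too I'd be naming something by where it runs, and so counting its mimics. My equivalent of the intermediate is donor that recombines through its 35S copy and settles elsewhere. That, or changes absent from the germline, could fill my bench with false heterozygotes.

No spin will separate these, so I need offspring. I'll take the uncut plants first, oversized junctions included. On thin evidence they are the better bet, probably because destroying both sites takes strong, early cutting. Half-cut plants get any spare places. I'll self each and search twelve seedlings for ones that keep the junction and carry only the donor-derived allele at the target.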